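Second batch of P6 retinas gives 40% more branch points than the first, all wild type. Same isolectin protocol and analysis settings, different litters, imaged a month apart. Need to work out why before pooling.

My best bet is developmental stage, since the plexus changes quickly around P6 and birth timing or litter size can shift it considerably. I'd check these in order:

1. Compare pup weights, litter sizes and radial outgrowth. If outgrowth differs, match stages and time births more closely next round.
2. Overlay skeletons on the raw images. Brighter staining recovers fine vessels, while noise creates false branches. Confirm that pixel size and exposure match too.
3. Check that fields sample equivalent regions, since the front is denser than the remodelled centre.

The quickest test is to count three retinas per batch by hand, blinded, in matched regions. If the gap disappears, fix the sampling or segmentation and reanalyse everything. If it persists, reimage both together. Pool real litter differences only with litter included in the model.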